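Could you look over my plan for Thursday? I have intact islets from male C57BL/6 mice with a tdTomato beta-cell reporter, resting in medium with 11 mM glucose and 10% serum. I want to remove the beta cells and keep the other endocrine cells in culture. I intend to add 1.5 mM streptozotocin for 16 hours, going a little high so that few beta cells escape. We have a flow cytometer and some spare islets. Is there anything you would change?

The usual reasoning is that streptozotocin enters through GLUT2 and so spares non-beta cells, but cultured islets offer only a narrow window. Expect selective loss near 1 mM and almost everything dead at 1.5 mM. Evidence is limited, so first test vehicle, 0.5, 1.0 and 1.5 mM for 16 hours. Pool dispersed islets with their medium and run flow cytometry with a viability dye. For each cell type, divide its living percentage of all cells, dead included, by the vehicle value. Choose a dose that lowers the beta ratio while the non-beta ratio stays near one.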